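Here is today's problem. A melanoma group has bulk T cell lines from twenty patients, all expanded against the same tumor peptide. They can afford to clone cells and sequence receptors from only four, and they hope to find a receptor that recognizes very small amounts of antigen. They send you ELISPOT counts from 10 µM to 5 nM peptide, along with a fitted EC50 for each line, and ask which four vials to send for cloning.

You might be tempted to take the four lowest EC50s. But these people want the best cells in a mixture, and the midpoint tells you about the typical ones. Make one cell in ten a thousand times more sensitive and, on paper, the EC50 drops by just a fifth. The dose giving five percent of maximum drops about fiftyfold. Your candidates are out in that tail.

So ask for another plate, going down to 10 picomolar, and further if wells stay positive. Use lines at similar expansion and specific-cell frequency. Walk down each series and mark the last consecutive dose with at least double the no-peptide count, before subtraction, and about five extra spots. Rank the lines on that dose.

Now, could a line win just by making more spots, or by having cleaner blanks? It could. Compare the blanks, replot everything as a percentage of its own maximum, and choose lines whose tails remain. This approach has little validation, so repeat your finalists and, if possible, titrate tetramer against a control before spending the money.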